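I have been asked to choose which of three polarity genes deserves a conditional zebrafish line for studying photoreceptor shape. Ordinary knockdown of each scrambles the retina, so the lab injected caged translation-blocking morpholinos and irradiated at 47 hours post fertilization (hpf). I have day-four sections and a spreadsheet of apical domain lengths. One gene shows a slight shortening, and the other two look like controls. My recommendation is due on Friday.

Before ranking anything, I need to know whether these proteins were gone when photoreceptors began differentiating, at about 52 hpf. They had only five hours. The morpholino must be released and bind its target, and then the protein already made must decay. That can take nearly a day, and even ten hours can leave little or no phenotype. This spreadsheet could make me discard the best candidate, so I will recommend repeating the knockdowns first.

1. I will set uncaging time to event onset minus lead time, starting with 52 − 22 = 30 hpf. This is the change that matters most. It falls within the stage we wanted to protect, but leftover protein probably supports layering for a while.

2. I will anneal each morpholino to its photocleavable sense strand at about 1:1 and adjust the light until uncaging at 5 hpf reproduces the ordinary knockdown. That may take up to about 20 minutes.

3. I will pilot 24, 30, 36 and 42 hpf, choosing for each gene the latest time that gives a robust phenotype with intact layers. The 22-hour lead rests on thin evidence, and decay is only its likely explanation, so I will stain for protein at 52 hpf before accepting any negative.

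4. I will keep injected, unirradiated siblings until fixation to catch leaky caging.

5. I will confirm that photoreceptors still differentiate, since half or more of the rods may be missing. Cell counts will accompany the apical fraction, which is the distance from outer limiting membrane to inner segment tip divided by the distance from outer plexiform layer to that tip.

6. If we need a later intervention, I will inhibit the protein directly at about 50 hpf, where an inhibitor exists.

Once depletion is confirmed for all three genes, I can compare them and choose one for the line.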